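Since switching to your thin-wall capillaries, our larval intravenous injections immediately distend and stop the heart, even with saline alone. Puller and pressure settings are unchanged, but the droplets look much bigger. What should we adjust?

Reduce the injected volume first, as this is almost certainly volume overload. Thin-wall glass pulls differently and tends to leave a wider opening, so the same pressure pulse delivers much more.

1. Calibrate before injecting more larvae. Inject into mineral oil over a stage micrometer and aim for about 1 nL, a droplet 124 µm across. A 200 µm droplet is already about 4 nL.
2. Break a fresh needle closer to its tip, aiming for an opening of about 5 to 10 µm.
3. Shorten the pulse, then lower the pressure. Try 10 to 20 ms at 10 psi and adjust to the measured droplet.
4. Watch the tip between pulses. If the droplet keeps growing, reduce the back pressure until leakage stops without drawing liquid in.
5. If the taper is too short to break finely, rerun the ramp test, if your puller has one, and adjust the heat in small steps. More heat generally gives a longer, finer tip.

Then test saline with 0.05% phenol red in a few larvae. The heart should keep beating without ballooning, and circulation should continue. Calibrate every new needle, and again after rebreaking it. If delivery remains hard to control, standard-wall glass with your original programme is the quickest fallback.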